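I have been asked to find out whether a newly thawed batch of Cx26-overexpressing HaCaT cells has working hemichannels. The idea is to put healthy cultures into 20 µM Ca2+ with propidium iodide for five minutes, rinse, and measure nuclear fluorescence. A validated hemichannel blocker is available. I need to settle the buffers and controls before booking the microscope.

These cells and this concentration make me pause. When HaCaT cells overexpressing Cx26 are assayed by Ca2+ add-back, starting at 20 µM abolishes the broad cytosolic wave that normally follows the first spike. The area under the indicator trace shrinks and the assay loses much of its sensitivity, so that assay should start at 60 µM.

My signal, though, is dye that enters while the channels are open. I am not integrating a response to restored Ca2+, and nothing I measure depends on a delayed wave. For a short exposure of healthy cells, lowering Ca2+ to open the channels is the right approach.

1. I will plate matched cultures at the same density and confirm that they look healthy on the day.
2. I will set up three conditions in replicate: 20 µM Ca2+, 20 µM Ca2+ with blocker, and 2 mM Ca2+ to keep the channels mostly shut.
3. I will pretreat the blocker cultures for the time validated for that blocker, and give the others vehicle.
4. I will rinse each culture into its test buffer and apply the same concentration of propidium iodide for five minutes, keeping the blocker present where it belongs.
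5. I will wash away free dye with buffer containing 2 mM Ca2+ and image promptly, using identical settings throughout.
6. I will subtract background and average the nuclear fluorescence for each culture. Dead cells take up this dye regardless of hemichannels, so I will exclude visibly damaged cells by the same rule in every group.

Working hemichannels should give greater uptake in low Ca2+ than in 2 mM, and the blocker should reduce that extra uptake. That comparison answers the question I was given, so I will make up the 20 µM buffer and run the assay as proposed.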